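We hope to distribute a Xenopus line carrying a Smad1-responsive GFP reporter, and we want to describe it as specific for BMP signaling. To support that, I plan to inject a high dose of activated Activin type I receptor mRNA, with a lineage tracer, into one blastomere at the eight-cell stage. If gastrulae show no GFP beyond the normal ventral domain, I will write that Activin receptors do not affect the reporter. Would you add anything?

Yes, because your criterion would pass a reporter that the receptor switches off. In the fly larval wing pouch, the activated Activin receptor Baboon abolishes BMP-dependent Mad phosphorylation, plausibly through competition for a shared type II receptor. Find out whether your embryos lose signal too.

Aim injections so that the tracer covers part of the ventral domain. Measure GFP and phospho-Smad1 there relative to adjacent uninjected ventral cells, and compare with tracer-only siblings processed together. Use BMP receptor knockdown as your benchmark for reduction. Lower ratios than in the siblings mean that the injected receptor inhibits BMP signaling, and a faithful reporter should follow that fall.

Then ask whether the receptor can turn the reporter on when its favored substrate is scarce. Deplete Smad2/3 with and without the receptor mRNA, and repeat the combined treatment with BMP receptor knockdown. Phospho-Smad1 and GFP that require the mRNA and outlast the knockdown reveal an input from the Activin receptor.

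Hold the specificity statement for now. If that input appears, distribute the line as a reporter of Smad1 activity.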